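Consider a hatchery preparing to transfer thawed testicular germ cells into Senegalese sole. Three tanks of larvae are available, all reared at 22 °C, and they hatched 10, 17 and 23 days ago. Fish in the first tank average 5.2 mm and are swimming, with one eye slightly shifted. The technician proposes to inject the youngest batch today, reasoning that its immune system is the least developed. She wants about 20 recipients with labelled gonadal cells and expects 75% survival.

The usual approach is to take the youngest larvae that can be injected, and its flaw is that sole can be too young. Incorporation is best at the onset of metamorphosis, when about a quarter of recipients acquire donor cells. Choosing earlier pelagic larvae, around six days old and 4 mm long, can forfeit more than half of that yield.

Here, however, the youngest fish are already ten days old, measure 5.2 mm and show early eye migration. They are at the desired stage, whereas both older batches have passed it. The technician's choice is right, and she should proceed today.

1. Calculate the number to inject as positives wanted / (survival × 0.27). This gives 20 / (0.75 × 0.27), or about 99. Taking 125 provides a margin.
2. Collect larvae from the first tank, passing over any that have fully settled. Reserve additional siblings as uninjected controls.
3. Thaw testis fragments that were frozen in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. Dissociate them and label the cells with PKH26.
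4. Anaesthetise the larvae in seawater containing 75 mg/L MS-222 for one minute.
5. Deliver about 13 nL into the peritoneal cavity through a ground needle with a 40–60 µm opening.
6. Rear the recipients in replicate batches at about 20 °C, keeping the controls under the same conditions.
7. Examine the fish three weeks later, using the controls to recognise autofluorescence. Incorporation is the number with labelled cells in the gonadal region divided by the number examined.
8. Report survival separately for injected and control fish.

The expected yield has only a narrow basis, so the hatchery should check it against its own counts. A positive fish shows that cells have reached the gonadal region, but whether it produces donor gametes must be established at maturity.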